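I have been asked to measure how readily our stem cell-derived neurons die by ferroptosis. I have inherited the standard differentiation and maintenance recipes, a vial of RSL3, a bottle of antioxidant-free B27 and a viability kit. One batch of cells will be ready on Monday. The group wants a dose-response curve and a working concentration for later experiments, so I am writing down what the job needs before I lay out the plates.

First I must read the whole recipe for thiols and other antioxidants, and leave β-mercaptoethanol (BME) out of the treatment medium and drug dilutions. These media often contain about 0.1 mM, and changing the B27 does nothing to remove it. I might dismiss BME as a cysteine source that matters only for erastin, but it can also protect against RSL3, which inhibits GPX4 directly. Sensitive neurons could then look resistant.

I need a thorough, gentle medium exchange, since adding an equal volume of BME-free drug solution would leave half the original concentration.

The evidence is thin, other labs' experience is mixed, and the mechanism is unsettled, so I will measure the effect in our cells.

1. I will divide Monday's batch between media with and without BME, keeping density and other supplements identical, and check that vehicle-treated neurons stay healthy without it.
2. Both sets will receive twofold RSL3 dilutions, from about 2 µM to below 1 nM, for 24 hours.
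3. Each medium will have its own vehicle wells and cell-free blanks. My percent viability will be 100 × (treated − blank) / (vehicle − blank).
4. I will divide the EC50 with BME by the EC50 without it. If the BME wells never drop to half viability, I can give only a lower bound. The group's working dose will come from the BME-free curve.
5. I will verify ferroptosis by rescue with 1 µM ferrostatin-1 and by BODIPY-C11 oxidation, using GFP-free cells to avoid overlapping signals.

If our neurons cannot do without BME, I will not call their survival intrinsic resistance. I could instead knock out GPX4, maintain the cells in ferrostatin-1, and withdraw it to test dependence. If we later try erastin and nothing dies, I will measure Slc7a11 expression before interpreting that, since the neurons may lack its target.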